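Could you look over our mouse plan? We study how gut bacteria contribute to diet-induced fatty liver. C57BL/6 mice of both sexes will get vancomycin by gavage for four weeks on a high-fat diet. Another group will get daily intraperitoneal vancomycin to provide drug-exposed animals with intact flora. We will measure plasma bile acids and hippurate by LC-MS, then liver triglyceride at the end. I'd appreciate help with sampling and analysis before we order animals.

The words "with intact flora" stand out, because injection doesn't guarantee that. In rats, repeated intraperitoneal vancomycin can reduce secondary bile acids and hippurate in an oral-like way, despite predominantly renal elimination. If your mice respond similarly, a liver change shared by both arms could be bacterial and still be credited to direct drug action. The rat evidence is slim, biliary delivery is conjectural, and mice need their own verification.

1. Start with a pilot on your diet, in both sexes. Quantify fecal vancomycin and profile the community after each route. This is the best use of your money, though little compositional change does not rule out altered metabolism.
2. Add a gavage vehicle, an injection vehicle and an untreated group on the same diet. Set group sizes from the pilot variance, because bile acids vary enormously between animals.
3. Take small blood samples after one, two and four weeks, holding fasting and clock time constant.
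4. Compute log10(value / median of concurrent untreated mice) within each sex. Model treatment and day as fixed and mouse as random, and contrast each arm with its matching vehicle.
5. Cluster responsive metabolites' contrast t-values using Ward's method. If injected mice fall in with gavaged mice and several secondary bile acids stay low, don't use them as the systemic baseline for either plasma or liver results.
6. Look at taurine-conjugated primary bile acids separately. In rats, their rise tracks gut exposure more selectively than falling hippurate, which occurs with either route. A missing rise would not establish intact flora.
7. Include kidney injury markers. Vancomycin can harm the kidney, and hippurate depends on host glycine conjugation and excretion as well as bacteria.

Please don't assume that switching to subcutaneous injection would solve this. That route would need the same checks.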